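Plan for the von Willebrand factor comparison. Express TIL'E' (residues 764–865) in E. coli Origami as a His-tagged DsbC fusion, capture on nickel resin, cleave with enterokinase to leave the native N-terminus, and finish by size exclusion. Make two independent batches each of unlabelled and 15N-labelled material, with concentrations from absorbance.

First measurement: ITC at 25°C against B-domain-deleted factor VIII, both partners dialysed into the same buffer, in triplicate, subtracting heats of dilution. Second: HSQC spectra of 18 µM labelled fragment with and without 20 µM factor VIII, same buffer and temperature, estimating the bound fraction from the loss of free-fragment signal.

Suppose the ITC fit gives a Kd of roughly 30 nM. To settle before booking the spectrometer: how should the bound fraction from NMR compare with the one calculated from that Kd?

The two should agree, with nearly all the fragment bound. For 18 µM fragment, 20 µM factor VIII and a Kd of 30 nM, the binding quadratic gives about 17.8 µM complex, or 99%. The complex is roughly 180 kDa and tumbles too slowly to give ordinary HSQC peaks, so the free-fragment signals should almost vanish, apart from any residues that stay flexible.

Could bacterial expression leave this disulfide-rich fragment misfolded? A substantial non-binding population would keep its signal and lower the apparent bound fraction. However, Origami permits disulfide formation, DsbC reshuffles wrong pairings, and size exclusion removes crosslinked aggregates. Binding at 30 nM is also hard to reconcile with a wrongly folded binding surface. Both preparations follow the same route, and any large inactive share would be evident in the ITC stoichiometry and the free HSQC already planned.

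Book the spectrometer and expect near-complete signal loss. At concentrations about 600 times the Kd, this will confirm tight binding without refining the Kd itself.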